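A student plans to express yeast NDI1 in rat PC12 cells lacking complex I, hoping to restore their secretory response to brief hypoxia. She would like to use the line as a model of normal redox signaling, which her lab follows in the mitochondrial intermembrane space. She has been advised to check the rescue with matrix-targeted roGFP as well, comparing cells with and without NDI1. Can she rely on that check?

**Question 1. What could she miss without it?**

She could miss a response that runs backward. Normal mouse glomus cells meet acute hypoxia with a rise in reactive oxygen species (ROS) in the intermembrane space and a fall in the matrix. After complex I loss, NDI1 brings back oxygen sensing and the intermembrane rise, but the matrix signal now rises too. The added enzyme is responsible: the knockout alone keeps the fall, while NDI1 reverses it even alongside intact complex I. Neither secretion nor an intermembrane trace reveals this.

**Question 2. How much can the check tell her?**

Matrix roGFP is a workable way to read the direction of the response, provided she shows that the probe responds in her cells. A flat trace from an unresponsive probe tells her nothing. PC12 cells may or may not behave like glomus cells, and the comparison answers that for her line and her exposure. It does not identify the enzyme that makes the ROS.

**Question 3. How should she run it and act on it?**

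She should express the probe in parental and knockout cells, each with and without NDI1, using constructs with no GFP reporter to contaminate the signal. She then records the 400/484 nm excitation ratio before, during and after hypoxia, reading an increase as oxidation. Each run ends with 0.1 mM hydrogen peroxide, which should drive the ratio up. She compares each group's direction of change with that of parental cells lacking NDI1, and adds matching intermembrane recordings wherever the matrix response departs from theirs.

If the probe responds and the rescued cells match the parental line, she keeps her usual readout for this protocol. If secretion returns with a different matrix response, she describes the line as functionally rescued with altered matrix redox signaling, and uses the parental cells as her normal model.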